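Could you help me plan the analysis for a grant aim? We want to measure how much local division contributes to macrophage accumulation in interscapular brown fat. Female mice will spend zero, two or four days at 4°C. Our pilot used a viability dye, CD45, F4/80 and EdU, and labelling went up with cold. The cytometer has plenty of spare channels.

The usual approach is to report the EdU+ share of F4/80+ cells as macrophage proliferation, but that gate also captures monocyte-derived dendritic cells, which expand with cold. Dendritic cells may supply most of your signal. That attribution comes from transcripts at a single time point in one depot, so make testing it your first objective.

1. Use the spare channels for identity. After removing eosinophils and monocytes, define macrophages by CD64 plus MerTK. Find dendritic cells in the remainder with CD11c plus MHCII, and their monocyte-derived subset with CD11b and CD209a. MHCII alone fails because resident macrophages also carry it.

2. Give EdU two hours before each harvest, and measure every subset's count per depot and labelled fraction.

3. Calculate the pooled fraction as P = Σ(w × p), where w is a subset's share of the gate and p is its labelled fraction. Each subset contributes w × p / P of the signal.

4. Back-gate EdU+ events to verify their identity. Invoke macrophage division only if labelling still rises once dendritic cells are removed.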